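A worm geneticist would naturally assume that a mutant keeps its defect when a fluorescent marker is crossed in. But take lin-42 mutants, which make adult skin ridges prematurely. Certain multicopy markers almost erase that trait, possibly by mopping up a factor that early ridges require.

A biochemist might likewise assume that protecting an enzyme from degradation can only help in finding its partners. Yet a proteasome inhibitor can reduce the binding of one true partner to HMG CoA reductase, possibly because the enzyme's products displace it. Both researchers could get a convincing negative that their own tools helped to create.

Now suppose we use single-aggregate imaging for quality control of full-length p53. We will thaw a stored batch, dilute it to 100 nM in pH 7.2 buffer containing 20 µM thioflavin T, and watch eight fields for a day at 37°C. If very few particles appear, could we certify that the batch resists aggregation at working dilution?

Notice that we would be trusting an absence, recorded while a detection reagent had continuous access to the process. Such a reagent can hold back the very event we're waiting for. Our dye is the counterpart of the marker or the inhibitor, and our missing particles are the missing ridges or partner. That doesn't imply a common mechanism, but thioflavin T is known to suppress dilute p53 aggregation at just 10 µM. We might pass a batch that clumps readily in someone else's dye-free buffer.

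So we could say only that little aggregation was detected in 20 µM dye. To judge the batch, use the lowest concentration that shows particles, starting at 1 µM, which doesn't significantly perturb the reaction. Incubate a companion droplet without dye, bring it to 1 µM at the end, and compare counts, areas and intensities. Pass the batch only if both show little aggregation.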